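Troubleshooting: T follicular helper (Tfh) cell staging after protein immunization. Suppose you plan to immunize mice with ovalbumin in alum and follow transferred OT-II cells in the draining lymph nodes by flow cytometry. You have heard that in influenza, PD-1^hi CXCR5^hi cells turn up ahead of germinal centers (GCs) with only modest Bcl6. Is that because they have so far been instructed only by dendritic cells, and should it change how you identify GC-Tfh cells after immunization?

In the draining nodes of influenza-infected mice, antigen-specific cells occupy the PD-1^hi CXCR5^hi gate by days 6–7, before GCs exist. Their Bcl6 is well above the naive level, but it resembles that of the intermediate gate and falls far short of what the high gate shows in mature GCs. Naming them GC-Tfh dates that stage too early.

Your explanation is plausible but unproven: dendritic cells may induce a middling level that B cells later raise. Labs also differ on the early mismatch itself, and it has not been established for protein immunization, so test it in your mice.

1. Sample shortly before GCs form and again at their peak. Choose the days from the kinetics of your own immunization.
2. At both times, count GC B cells and examine sections for GL7+ IgD-negative areas.
3. Split CD44^hi CD4+ OT-II cells into CXCR5-negative, intermediate and high gates on the PD-1/CXCR5 plot. Hold boundaries and instrument settings constant between harvests.
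4. Stain with an anti-Bcl6 antibody and record mean fluorescence intensity (MFI) for each gate and for naive CD4+ cells. This is the essential measurement, because two populations can be equally positive by percentage while holding very different amounts.
5. Compute (high MFI − naive MFI) / (intermediate MFI − naive MFI). A result near 1 means the high gate has only intermediate Bcl6. Report the raw MFIs too, since the denominator can shift and no GC-Tfh cutoff has been validated.

If the high gate stays empty until GCs appear, keep your usual gating. If it fills early with Bcl6 already near the peak level, let GC B cell counts and sections decide the stage. If it fills early with intermediate Bcl6, stage the cells by intensity together with GC evidence, and withhold the GC-Tfh name until GCs are confirmed.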